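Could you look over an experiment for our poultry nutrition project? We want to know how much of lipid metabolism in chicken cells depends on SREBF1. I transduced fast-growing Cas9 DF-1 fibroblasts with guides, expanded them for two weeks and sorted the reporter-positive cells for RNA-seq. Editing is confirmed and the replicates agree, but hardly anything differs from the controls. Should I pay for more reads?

Put the money into a new transduction and collect on day 4, or day 2 if the gene proves essential in these cells. Edited pools can show a broad response at days 3–5 and lose it by about day 7, even after sorting and even for supposedly dispensable genes. Extra reads cannot recover a response that has ended, so your two-week result leaves the question open.

That timing has limited support, reports vary between labs, and chicken fibroblasts may differ. I would check it this way:

1. Sample days 2, 3, 4, 5 and 7 alongside same-day non-targeting and safe-locus cutting controls.
2. Use three guides separately, with eight replicates of a few hundred sorted cells.
3. Follow frameshifts, protein loss and the reporter-positive share relative to a Cas9-free culture.
4. Call genes at FDR below 0.1 and absolute log2 fold change above 0.2, since cells that keep SREBF1 dilute the signal.
5. Settle on the first day when the guides agree, before cells drop out, and repeat it independently.

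If the response wanes along with the frameshifts, suspect selection. If it wanes while the protein stays absent, suspect compensation.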